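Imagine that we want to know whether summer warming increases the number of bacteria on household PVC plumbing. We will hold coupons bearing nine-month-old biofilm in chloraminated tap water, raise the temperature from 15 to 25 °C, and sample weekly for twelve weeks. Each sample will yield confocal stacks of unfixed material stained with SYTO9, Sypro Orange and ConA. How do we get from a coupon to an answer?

The customary estimate is bright voxels multiplied by voxel volume, but this can stay level as cells multiply.

To see why, let N be cells per area, v the biofilm volume per cell, mostly matrix, and f the fraction of that volume detected. Measured biovolume per area is then B = N × v × f. Thus B follows N only while v × f holds steady.

Poor dye access or light attenuation would lower f. Matrix lagging behind cells would lower v. Hollow-looking clusters and a shortfall in biovolume are known from one chloraminated supply, but which term is responsible is undecided.

We therefore need N independently, which means splitting the coupon and imaging only half. Sonicate the rest for 3 minutes in 50 mL of filtered, dechlorinated tap water, scrape, and rinse with 10 mL. Add the 5 mL in which the scraper has been sonicated for 1 minute. Flow cytometry then gives N = cells per mL × 65 mL ÷ sampled area, for total and intact cells. Scale intracellular ATP likewise.

We will judge the response to warming from N and ATP.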